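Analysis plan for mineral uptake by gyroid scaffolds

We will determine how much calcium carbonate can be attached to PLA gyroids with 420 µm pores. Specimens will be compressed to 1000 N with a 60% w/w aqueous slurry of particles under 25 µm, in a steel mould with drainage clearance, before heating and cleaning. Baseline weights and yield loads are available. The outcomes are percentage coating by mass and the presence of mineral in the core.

Crosshead speed will be fixed at 150 mm/min through to 1000 N and verified from every displacement log. Peak force alone will not qualify a run, because conventional rates of 1–5 mm/min attain it while depositing little, even in pores this wide. The suspected cause is that the slurry loses water and thickens before entry.

We will report 100 × mass gained/final mass and inspect sectioned cores, listing accidentally slow runs separately. Because the speed effect is not yet well quantified, spares pressed at 100 and 200 mm/min will check that uptake has plateaued.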